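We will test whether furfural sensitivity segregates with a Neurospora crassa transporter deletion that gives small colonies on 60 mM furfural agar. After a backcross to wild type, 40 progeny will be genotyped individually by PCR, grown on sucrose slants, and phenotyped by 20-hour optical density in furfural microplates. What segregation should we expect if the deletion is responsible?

Misclassified genotypes would be the standard objection, but PCR on every isolate answers it. My concern is that the trait was defined by one assay and will be followed with another. A difference visible under one growth condition need not exist under a second, in which case affected and unaffected individuals score alike.

The deletion should segregate about 1:1, but the wells may show 40 apparently normal progeny. For reasons still unknown, a Neurospora deletion can be clearly furfural-sensitive on agar and resemble wild type in liquid. The authors might then dismiss a true link between gene and phenotype.

No isolate should be classed as unaffected on optical density alone. Put all progeny and both parents on agar at 0, 30 and 60 mM, in three independent replicates. Allow for a stall of about 40 hours at the highest dose, then measure extension relative to untreated growth. Run the microplates alongside, and record germination, lag and hyphal extension as separate traits. If the deletion is responsible, the agar defect should follow it, whatever the wells show.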